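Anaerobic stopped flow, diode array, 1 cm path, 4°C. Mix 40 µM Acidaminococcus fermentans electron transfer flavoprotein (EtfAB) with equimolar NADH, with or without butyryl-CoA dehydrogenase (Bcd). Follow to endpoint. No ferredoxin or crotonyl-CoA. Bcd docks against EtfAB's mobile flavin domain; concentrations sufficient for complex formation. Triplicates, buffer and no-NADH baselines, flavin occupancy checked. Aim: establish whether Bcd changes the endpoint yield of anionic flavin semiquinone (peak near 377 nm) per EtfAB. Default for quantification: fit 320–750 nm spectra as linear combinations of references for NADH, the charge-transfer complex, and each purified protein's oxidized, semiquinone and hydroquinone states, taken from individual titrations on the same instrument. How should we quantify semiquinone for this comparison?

Your default fit works if each flavin has the same spectrum in the mixture as in its own titration, and if the references can be told apart. Using the same instrument takes care of instrumental differences, your occupancy check secures the denominator, and following to endpoint makes dead time irrelevant. NADH overlaps the 377 nm region, but it has its own reference, as does the charge-transfer complex.

Docking is harder to dismiss. The mobile domain carries the very FAD that stabilizes EtfAB's anionic semiquinone, and Bcd binding changes that flavin's surroundings. A shift in redox potential would change the population, which is what you want to measure. But altered hydrogen bonding or polarity could also change the radical's band shape or extinction coefficient, and titrations of the separate proteins contain no information about that. Any such error would occur only with Bcd, exactly where you are looking for an effect.

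Would the residuals warn you? They might reveal a large band shift, but an intensity change could be absorbed as a different concentration, especially with so many similar flavin spectra in the fit. Electrons can also reach Bcd's FAD without crotonyl-CoA, and any radical formed there in the complex may be poorly represented by isolated Bcd. Reading 377 nm alone has the same weaknesses, and electron balance cannot settle it because the remaining electrons can sit in several hydroquinones.

You therefore need a measure that does not depend on optical extinction. EPR provides one, and tens of micromolar flavin radical is within its range. Its linewidth also helps distinguish anionic from neutral semiquinone, although it will not readily tell you which protein holds an anionic radical.

I would quantify by EPR spin counting of matched anaerobic endpoints with and without Bcd, using nonsaturating power and a spin standard, and report total radical per EtfAB. Use linewidth and the neutral radical's 550–650 nm absorbance to check that it is anionic, and keep the spectral fit for following the approach to endpoint.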